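Dear student,

Would you choose a marmoset for breeding because his sperm fluoresce? If his littermate is transgenic, they can do so even when their DNA tests negative. The protein possibly comes from immune cells descended from stem cells that the siblings traded in the womb.

And would you call every cell bearing CD3 a T cell? That rule serves in fresh blood, but natural killer cells grown with activated T cells collect the molecule from their partners and get misclassified. In both cases, a marker's history is mistaken for a present fact. Keep that in mind for your project.

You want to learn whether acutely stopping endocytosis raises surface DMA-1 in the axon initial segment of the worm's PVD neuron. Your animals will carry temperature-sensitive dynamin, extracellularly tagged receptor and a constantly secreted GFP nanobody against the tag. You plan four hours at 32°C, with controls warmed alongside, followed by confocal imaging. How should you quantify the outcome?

You too would be reading present position from a mark acquired earlier, which can persist through a change of address. A green vesicle resembles that killer cell, bearing the badge of a class to which it doesn't belong. Here, though, the receptor really is present, and only its location is mistaken. If the block drains the vesicle pool, you might conclude that surface receptor fell.

The nanobody records past exposure, and much of its light probably comes from inside, despite quenching and degradation. Blocking uptake can therefore dim the neuron. Begin in wild type, comparing summed punctate with diffuse green and checking puncta against AP-2 and the late endosome marker RAB-7. After warming, measure intensity and puncta per micron separately, and suspect reduced uptake if both drop. Count axon and dendrites apart, because evidence on the dynamin block is thin and mixed. If puncta persist, verify the block and test AP-2 loss before assigning them to the surface.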